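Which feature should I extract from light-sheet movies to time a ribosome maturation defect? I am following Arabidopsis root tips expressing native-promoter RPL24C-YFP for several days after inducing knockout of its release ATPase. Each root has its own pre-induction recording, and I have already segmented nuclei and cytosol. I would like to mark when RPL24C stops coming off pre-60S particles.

In Arabidopsis meristems, RPL24C-YFP begins strongly cytosolic and loses cytosolic signal when release stalls. Light-sheet imaging still sums free and bound protein, so neither waiting for a rise nor timing the decline dates the block. Record YFP-NOG1-1 instead, which is normally nucleolar and should leave particles only after RPL24C. With settings fixed, mark when its background-subtracted cytosolic mean climbs beyond the variation in uninduced roots imaged alongside. Evidence for this readout is modest, so treat the timing as approximate and verify RPL24C retention by mass spectrometry of cytosolic 60S fractions.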